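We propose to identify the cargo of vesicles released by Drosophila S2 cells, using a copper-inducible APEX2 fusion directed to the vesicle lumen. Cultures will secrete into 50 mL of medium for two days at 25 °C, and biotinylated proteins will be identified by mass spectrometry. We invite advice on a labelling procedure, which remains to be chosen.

Review: The enzyme you care about will be sparsely distributed in bulk liquid. In that state, secreted particles can go unmarked by a reaction that readily marks their parent cells, probably through dilution. This happens with HEK293 vesicles. For insect cultures it is only a suspicion, but adding reagents to the flask could yield a nearly empty cargo list despite good packaging.

I would concentrate and pellet first, then label the unlysed vesicles apart from the cells. Clear the medium, reduce it about tenfold by ultrafiltration and precipitate with polymer. Apply 500 µM biotin-phenol for 30 minutes and 1 mM H2O2 for one minute, keeping the pellet undisturbed, then quench. In a pilot, blot this beside vesicles labelled in culture and a no-peroxide pellet. If the behaviour carries over, only the fully treated pellet should smear strongly.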